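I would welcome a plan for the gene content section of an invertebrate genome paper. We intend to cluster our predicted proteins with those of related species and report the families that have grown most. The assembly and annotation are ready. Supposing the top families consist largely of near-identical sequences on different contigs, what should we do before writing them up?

Identify the larger piece of DNA, if any, that repeats with those genes. Protein clustering cannot see it. In whiteleg shrimp, a large DNA virus integrated in multiple copies carries genes with host-like domains, intact reading frames and predicted introns, and they appear to exaggerate host family sizes. How widely this applies elsewhere remains unclear, so let your own contigs answer it.

For each family, align the relevant contigs to one another and delimit the shared block, which could span hundreds of kilobases. Search all of it using proteins and profiles, as the nearest genes can look ordinary and viral proteins can be highly diverged. A copy surrounded by several genes of a large DNA virus, such as polymerase, capsid and envelope genes, is virus-borne.

In that event, try extending a BLASTN-based consensus to both ends of the element. Divide total matched length by consensus length and compare with the gene count, while assigning individual genes by location.

Give viral copies and those on uninformatively short contigs their own columns, then rank the families on members in distinct, ordinary host sequence.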